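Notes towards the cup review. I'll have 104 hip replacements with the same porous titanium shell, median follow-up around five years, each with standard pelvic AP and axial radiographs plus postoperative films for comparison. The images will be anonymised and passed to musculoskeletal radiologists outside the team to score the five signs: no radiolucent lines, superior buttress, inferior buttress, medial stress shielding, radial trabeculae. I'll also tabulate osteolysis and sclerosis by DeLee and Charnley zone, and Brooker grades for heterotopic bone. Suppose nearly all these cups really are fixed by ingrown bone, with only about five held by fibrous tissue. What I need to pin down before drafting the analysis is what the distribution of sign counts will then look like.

I expect one broad hump towards the upper end, with most cups showing three to five signs, probably peaking at three or four. There should be a smaller group at two and a thin tail at zero or one. The five or so fibrous cups should sit mainly in that tail, too few to make a convincing second peak. The exact proportions will depend on the shell and the readers.

The counts will spread because the signs are indirect. Absence of radiolucent lines reflects close contact at the interface and should be present in nearly all ingrown cups. The other four reflect remodelling as load passes through the fixed shell. Five years is ample time for this, and the postoperative films will help readers recognise it, but its extent varies with bone quality, cup position and projection. The inferior buttress and radial trabeculae can be especially subtle, so many soundly fixed cups will fall short of five.

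Fibrous fixation tends to leave a lucent line and little of this remodelling, giving low counts. Some overlap is still likely: if just 5% of 99 ingrown cups scored two or fewer, they would equal the fibrous group in number.

I will report the full distribution, each sign's frequency and the proportion with at least three signs. Low scorers will get individual review for migration and progressive lucency before being labelled fibrous.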